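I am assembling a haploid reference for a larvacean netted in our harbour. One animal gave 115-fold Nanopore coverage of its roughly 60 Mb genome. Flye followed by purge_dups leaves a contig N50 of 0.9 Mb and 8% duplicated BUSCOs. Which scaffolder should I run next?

Most people would purge again and scaffold, but purging cannot repair contigs broken where divergent alleles forked the graph. Instead, align your reads to the full draft, including its flagged haplotigs, using LAST and last-split. Discard only reads assigned to haplotigs, and assemble the rest afresh in Flye. Repeat until purge_dups flags none, resetting its cutoffs each time because filtered regions lose half their depth. Keep whichever round best balances contiguity and BUSCO duplication without losing completeness, even if it is not the last. This has not been benchmarked against scaffolding, so compare it with your current assembly.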